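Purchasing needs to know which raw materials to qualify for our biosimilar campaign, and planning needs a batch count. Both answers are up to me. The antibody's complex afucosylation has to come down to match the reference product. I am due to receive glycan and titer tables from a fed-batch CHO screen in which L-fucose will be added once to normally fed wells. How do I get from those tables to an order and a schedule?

I should hold both decisions until the screen includes fucose fed in place of some glucose. A bolus over full glucose can look inert when replacement would work, so I could strike a useful material off the order. This differs from lab to lab, which means checking our production line.

I'll request replicated glucose-only, bolus and replacement wells. At each feed from day 4, replacement wells will get 66.6%, 33.3% or 16.7% of their usual glucose mass as fucose and the rest as glucose, with viability, osmolality and residual glucose monitored. I'll subtract high mannose from total afucosylation before normalizing to controls, since fucose lowers high mannose too.

The batch count depends on titer. High fucose costs about a fifth of the product in bioreactors, which would mean about a quarter more culture volume. In plates, 33.3% preserves titer for about half the shift, but I need bioreactor confirmation before scheduling around that.

I'll qualify fucose if either regimen meets our target at acceptable titer, budgeting for the bolus if it works and otherwise for the lowest adequate fraction.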